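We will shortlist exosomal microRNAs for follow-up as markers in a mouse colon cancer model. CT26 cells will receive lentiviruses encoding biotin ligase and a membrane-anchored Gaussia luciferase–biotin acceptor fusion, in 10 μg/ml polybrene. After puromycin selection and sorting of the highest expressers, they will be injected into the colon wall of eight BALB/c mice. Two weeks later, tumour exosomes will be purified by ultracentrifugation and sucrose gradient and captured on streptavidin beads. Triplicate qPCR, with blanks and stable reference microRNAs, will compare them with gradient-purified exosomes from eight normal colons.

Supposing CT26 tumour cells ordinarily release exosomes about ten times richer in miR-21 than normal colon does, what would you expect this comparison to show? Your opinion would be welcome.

Following a CT26 cell through this protocol, its roughest hours come early, with polybrene, viral entry, puromycin and the sorter. Those stresses could disturb its microRNAs, but it then divides many times and spends two weeks in the colon wall. By harvest, its exosomes reflect life in a tumour, and the transient effects of handling should be long gone.

What it does carry throughout is the tag, and you have selected the highest expressers. Could that load change what it sheds? A change in exosome number would mostly affect yield, which your reference microRNAs correct for. To erase the result, the tag would have to cut miR-21 roughly tenfold relative to those references, or mark a very unusual subset of vesicles. The luciferase and biotin acceptor face outwards, have no known RNA-sorting function and label vesicle membranes broadly. A modest shift is possible, but one that large is unlikely.

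The cell also meets an intact immune system while making foreign proteins, so some bright cells may be killed or lose expression. That could mean smaller tumours and less captured material. However, CT26 grows quickly in BALB/c mice, two weeks is short, and cells that lose the tag simply stop contributing to the bead fraction. This threatens recovery more than the ratio. Once released, miR-21 remains sheltered from RNases inside the vesicle through the spins and capture, so I would not expect it to be selectively lost there.

I would expect the comparison to show clear miR-21 enrichment in the captured tumour exosomes, of roughly tenfold, or about 3.3 cycles earlier after normalisation at good PCR efficiency. The exact figure may move somewhat because only the tumour samples undergo bead capture, but miR-21 should make your shortlist, and I would proceed as planned.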